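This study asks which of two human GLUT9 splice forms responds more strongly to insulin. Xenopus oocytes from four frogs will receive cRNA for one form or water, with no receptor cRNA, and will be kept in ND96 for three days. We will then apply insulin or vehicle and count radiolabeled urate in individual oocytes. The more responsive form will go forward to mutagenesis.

The primary comparison will use oocytes both treated and assayed in ND96 whose KCl is replaced by equimolar NaCl. Even the usual 2 mM K⁺ can conceal a severalfold response through the endogenous receptor and reverse the isoforms' apparent order. Ordinary ND96 will run alongside, each buffer having its own vehicle and water-injected controls.

From background-subtracted basal uptake B and stimulated uptake S, we will calculate S/B and S − B. Selection will consider both, because potassium removal can shift baselines unequally. Every ranking will name its buffer and will not be extrapolated to living tissue.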